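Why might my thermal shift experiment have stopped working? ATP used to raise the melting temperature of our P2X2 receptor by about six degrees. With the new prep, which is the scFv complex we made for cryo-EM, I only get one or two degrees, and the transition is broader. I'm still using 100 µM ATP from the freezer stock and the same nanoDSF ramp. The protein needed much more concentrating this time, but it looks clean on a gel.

My best bet is excess detergent, assuming this prep is solubilized, because micelles concentrate with the protein and won't show on a gel. In order, I would consider these causes:

1. Concentrated detergent can strip lipids and loosen the trimer, broadening the melt and weakening the ATP response. Rerun SEC in the original buffer and measure the peak fraction directly. For grids, use a 100 kDa concentrator and pool only the richest fractions.

2. The scFv may mask the shift, since its own tryptophans report an overlapping, ATP-insensitive melt. It could also alter the receptor's response. Remove excess scFv by SEC and inspect the first derivative for two peaks.

3. The ATP may have degraded through repeated thawing. Make a fresh, neutralized stock and keep divalent ions unchanged, since they alter free ATP.

In one run, compare the complex before and after SEC, scFv alone and receptor alone, each with no ATP, old ATP and fresh ATP at 100 µM, plus fresh ATP at 1 mM. Recovery after SEC points to detergent or free scFv, while recovery with fresh ATP implicates the stock. If only the free receptor shifts, add scFv to it to confirm the cause, and check ATP binding to the complex by ITC or radioligand binding before making grids.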